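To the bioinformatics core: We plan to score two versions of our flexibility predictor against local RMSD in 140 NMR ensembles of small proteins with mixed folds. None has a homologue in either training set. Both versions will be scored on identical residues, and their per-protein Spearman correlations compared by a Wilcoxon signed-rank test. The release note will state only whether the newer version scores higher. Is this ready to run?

Leakage from training is the natural concern, but you have excluded homologues for both versions.

Your scores do pool residues from classes with different typical values, and a method can earn a correlation just by telling such classes apart. Loops usually vary more than helices and strands, so a mere loop detector can appear to understand graded flexibility. A claim to that understanding would require beating a rule that ranks predicted coil above strand above helix.

Your release note, however, concerns only the difference between two versions on identical residues. Subtract the rule's correlation from both scores for any protein, and it cancels, leaving the paired difference and the test unchanged. Both versions may owe much to recognising loops, but that cannot alter which scores higher. Run the comparison as written, and report both medians, the median difference and the p-value.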